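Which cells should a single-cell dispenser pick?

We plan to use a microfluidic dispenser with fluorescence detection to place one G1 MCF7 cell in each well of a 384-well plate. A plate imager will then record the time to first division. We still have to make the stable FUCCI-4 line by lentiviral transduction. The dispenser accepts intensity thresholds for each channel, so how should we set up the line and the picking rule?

Give your picking rule upper limits. A rule that simply demands strong Cdt1 and SLBP signals will favour the cells brightest for both. These pass for nicely expressing G1 cells, but in MCF7 they carry markers of quiescence or senescence, with little Ki67 and plenty of p21. They are the same cells whether a dispenser or a conventional sorter picks them, and each would take up a whole well.

Since you haven't made virus yet, take out H1-Maroon1 first. It may slow growth in stable U2OS lines, and MCF7 can be staged through G1, S, G2 and M with the other three reporters. An EcoRI digest of the mTurquoise2-SLBP plasmid, followed by gel purification of the backbone, religation and junction sequencing, does the job. Count the finished line against parental MCF7 for three to four days, and revisit viral dose, selection and the remaining reporters if it trails.

Dispense from cultures split at least 48 hours earlier. Set the instrument to accept low Geminin, low Cdt1 and moderate SLBP, and to reject the double-bright cells.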